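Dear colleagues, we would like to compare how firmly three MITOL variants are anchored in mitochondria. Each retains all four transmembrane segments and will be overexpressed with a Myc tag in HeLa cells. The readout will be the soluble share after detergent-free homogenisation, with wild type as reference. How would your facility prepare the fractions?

Thanks for asking early. Gentle lysis leaves a sample chemically active, so it can change between preparation and readout. Even refrigerated, concentrated oxyhaemoglobin can lose partner binding overnight without a reductant, probably by oxidising its own surface.

In your homogenates the likely troublemaker is p97, which extracts membrane proteins. Even wild-type tagged MITOL can detach substantially during fractionation, so a variant that is properly anchored in cells could look defective.

We would put 10 µM NMS-873, a p97 inhibitor, in the lysis buffer only, work fast on ice, clear nuclei, and spin at 3,000 × g followed by 100,000 × g. Because the drug's individual effect is unproven, please send duplicate dishes for vehicle controls, plus coverslips so that we can check any apparently soluble variant by imaging.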